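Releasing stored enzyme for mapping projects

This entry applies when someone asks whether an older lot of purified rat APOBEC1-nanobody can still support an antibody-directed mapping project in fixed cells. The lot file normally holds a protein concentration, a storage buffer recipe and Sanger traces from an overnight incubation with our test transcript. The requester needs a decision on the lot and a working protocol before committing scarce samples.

1. **Bring the test reaction to about 20 mM total NaCl and run it at 37 °C.** At 75 mM, or at 25 °C, expect a healthy lot to give a blank trace. Never reject one on a test in physiological saline, even if it used excess enzyme.
2. **Count the salt in every addition.** Each contributes its stock concentration × added volume / reaction volume. A 300 mM stock making up one fifth of the mixture adds 60 mM, so concentrate dilute lots first.
3. **Incubate for 16 hours, because editing is slow.** Use 1.2 µM enzyme and 0.1 µM of a roughly 300-nucleotide RNA in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor.
4. **Include a no-enzyme tube and a series at 20, 50, 75 and 150 mM NaCl.** Our guide figures derive from just one fusion and substrate, and outside labs have had mixed outcomes, so verify the limit locally.
5. **Score sense-strand peak heights as T/(C+T).** Favour unpaired cytosines after A or U, which edit best. Release lots giving around 25%, since that is normal success. Signals under 5–10% are indistinguishable from noise, and should prompt a check of salt and temperature before protein or primers.
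6. **Have the requester bind and wash in PBS on ice.** This holds editing off until unbound fusion is gone. They should titrate near 1 µg/mL, as specificity suffers on either side of the optimum.
7. **Restore activity.** Two cold rinses in the low-salt buffer remove the PBS, and an overnight incubation in that buffer at 37 °C allows editing.
8. **Filter the calls, because background is considerable.** Retain clusters common to three replicates, remove those in buffer-only controls, and require enrichment of known sites over a sample without primary antibody.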